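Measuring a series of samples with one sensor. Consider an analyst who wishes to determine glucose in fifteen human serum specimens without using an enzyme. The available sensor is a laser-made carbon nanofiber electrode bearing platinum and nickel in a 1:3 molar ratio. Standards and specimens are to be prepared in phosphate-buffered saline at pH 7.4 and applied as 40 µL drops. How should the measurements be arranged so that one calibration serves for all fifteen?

The arrangement must include a recovery period after every scan. In neutral solution, a negative pulse makes platinum generate local hydroxide, allowing oxidized nickel to oxidize glucose. It is tempting to assume that this pulse also renews the electrode, but the oxidation current still falls over successive scans, and later specimens can read low. The decline occurs at 10 mM glucose and may differ at lower concentrations.

Each measurement therefore has three stages, with potentials given versus Ag/AgCl. Apply −0.9 V for 20 s to the unstirred drop. Scan immediately from 0 to +0.8 V and back, with 50 mV/s as a starting rate. Then hold at −0.2 V for 60 s before replacing the drop. This hold preserves reuse better than one at 0 or +0.2 V. It possibly releases gluconate from the nickel, although it may act by resetting the nickel oxide or local pH.

Prepare a new electrode by performing five such cycles, each in fresh buffer, to lower the background and clarify the nickel peaks. Next, measure buffer standards on that electrode and calculate

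R = |anodic current near +0.7 V / cathodic current near +0.5 V|.

This ratio is linear to about 4 mM, compared with about 0.5 mM for anodic current alone. Its detection limit, around 0.3 mM, is roughly fivefold poorer, so anodic current suits very dilute samples. Record the raw currents in either case, since two shrinking peaks can give an unchanged ratio.

Dilute each serum fivefold in buffer, read R against the standards, and multiply the concentration by five. Recovery is then nearly complete, whereas undiluted serum reads about fivefold low even with a stronger pulse. Urate, ascorbate and added sodium chloride interfere only slightly under this procedure, but controls for them should be included.

The analyst should run all fifteen specimens on the calibrated electrode, ending every scan with the −0.2 V hold and then a change of solution.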